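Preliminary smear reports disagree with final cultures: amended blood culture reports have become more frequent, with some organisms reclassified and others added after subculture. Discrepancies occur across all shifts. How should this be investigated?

Start with blinded rereading of the original slides from 20 to 30 amended cases. Involvement of all shifts suggests a shared staining or smear preparation problem, so compare the onset with reagent, stainer, bottle and procedure changes.

Wrong Gram reactions on the slide suggest faulty decolourisation or weak iodine. Stain known controls and duplicate smears with current and fresh reagents, then replace reagents or adjust timing. Organisms visible but missed call for thinner smears, more fields and refresher training. Organisms absent on review suggest a minor population or subculture contamination, so reculture the bottle and check uninoculated plates. Tally misses by organism group, since yeasts can escape even a second stain and should not be dismissed as contaminants. More sensitive identification methods can also add organisms.

Meanwhile, use methanol fixation and second reads, telephone corrections that affect treatment, and track amendments per 100 positives to confirm improvement.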